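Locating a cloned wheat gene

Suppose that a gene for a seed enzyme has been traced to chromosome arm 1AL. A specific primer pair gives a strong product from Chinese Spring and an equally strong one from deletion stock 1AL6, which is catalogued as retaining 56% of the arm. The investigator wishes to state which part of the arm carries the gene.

Most people would call the gene proximal. However, 1AL6 retains some markers from the distal 0.61–1.00 bin, and PCR detects them wherever they survive. Record "bin unresolved" and test 1AL1 (0.17) and 1AL3 (0.61). Products from both indicate 0–0.17, from 1AL3 alone 0.17–0.61, and from neither 0.61–1.00. Before trusting any breakpoint, use several scattered distal markers to confirm that sequences missing from longer arms are also missing from shorter ones. Evidence on 1AL6 is limited, so check your own stock this way.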